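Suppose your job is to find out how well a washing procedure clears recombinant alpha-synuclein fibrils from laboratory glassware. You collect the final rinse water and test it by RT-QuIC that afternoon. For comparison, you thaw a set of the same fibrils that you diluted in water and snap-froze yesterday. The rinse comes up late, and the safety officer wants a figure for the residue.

That curve could make your glassware look too clean. One freeze and thaw can make water-diluted fibrils seed sooner, and repeated cycles add to it. The faintest standards shift most, exactly where you are measuring, so subtracting a fixed time won't help.

Instead, dilute a single-use concentrated aliquot into water today and run it with a new rinse. Fit lag against log concentration and read the residue from that line. Not every fibril preparation is known to behave this way, so put yesterday's series alongside and see how far yours moved.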